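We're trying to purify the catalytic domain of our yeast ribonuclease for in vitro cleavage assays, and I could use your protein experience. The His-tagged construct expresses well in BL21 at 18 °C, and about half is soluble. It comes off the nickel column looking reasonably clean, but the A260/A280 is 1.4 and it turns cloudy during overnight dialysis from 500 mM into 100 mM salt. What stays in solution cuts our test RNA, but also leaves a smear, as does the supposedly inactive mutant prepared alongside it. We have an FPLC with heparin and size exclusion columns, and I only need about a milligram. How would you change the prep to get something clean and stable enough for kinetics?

I'd strip the nucleic acid on the nickel column, replace the dialysis with heparin, and finish with size exclusion. Pure protein has an A260/A280 near 0.6, so yours carries plenty of nucleic acid, which probably contributes to the precipitation at low salt. The smear with the inactive mutant is most likely an E. coli RNase coming along with it.

Starting from 1 to 2 liters, and working cold:

- Lyse in 50 mM HEPES pH 7.5, 1 M NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP. Avoid adding RNase A or Benzonase, since traces will follow you into the assay.
- Wash the nickel resin with 20 to 30 column volumes at 1 M NaCl and 30 to 40 mM imidazole. Elute in 500 mM NaCl with 250 mM imidazole.
- Dilute to about 250 mM NaCl just before loading heparin, testing a small aliquot for clouding first. Elute with a gradient to 1.5 M over 20 column volumes.
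- Run size exclusion in 20 mM HEPES, 300 to 500 mM NaCl, 10% glycerol and TCEP. Discard the void and pool fractions with a ratio below about 0.7.
- Flash freeze single-use aliquots at around 1 mg/mL. Dilute into assay buffer at the last moment, keeping final salt constant across reactions.

If the ratio stays high, precipitate nucleic acid from the high-salt lysate with about 0.1% polyethyleneimine, then remove excess polymer by ammonium sulfate precipitation of the protein before nickel. If clean protein still clouds, screen pH and salt or add 50 mM each of arginine and glutamate. After that, try an MBP fusion or different domain boundaries.

Clean the FPLC and columns with NaOH as their manuals allow, and run the mutant first to avoid carryover. Assay individual fractions before pooling, alongside a buffer-only control, because a contaminant's smear will usually peak away from your protein. You're ready for kinetics when the mutant leaves RNA intact at your highest concentration and longest time point.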